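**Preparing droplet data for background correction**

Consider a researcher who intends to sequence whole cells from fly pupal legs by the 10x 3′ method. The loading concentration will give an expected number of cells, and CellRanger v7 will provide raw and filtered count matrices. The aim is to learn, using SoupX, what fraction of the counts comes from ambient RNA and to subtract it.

A filtered matrix arises when software judges, from each barcode's counts, whether its droplet held a cell. With this material, CellRanger v7 routinely accepts more barcodes than loading predicts. In some libraries the low-UMI excess raises SoupX's estimate and leads to oversubtraction. The increase can be severalfold, although the evidence for that magnitude is slim.

Measure the effect in each library by estimating contamination from the default calls and from the highest-ranked barcodes at several cutoffs around expected recovery. Uniformly low values require no cap, while uniformly high ones warrant investigating real contamination or marker choice. A decline to a plateau supports capping, provided that the excluded barcodes lack distinctive markers. Where they have them, first try retaining them and estimating from confident cells.

To cap, rerun `cellranger count` with `--force-cells` roughly 20% above expected recovery. Increase the value if the log UMI histogram loses its lower peak altogether. Finally, cut at the valley between the peaks, remove cells with under 450 genes or over 10% mitochondrial reads, and correct the remainder.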